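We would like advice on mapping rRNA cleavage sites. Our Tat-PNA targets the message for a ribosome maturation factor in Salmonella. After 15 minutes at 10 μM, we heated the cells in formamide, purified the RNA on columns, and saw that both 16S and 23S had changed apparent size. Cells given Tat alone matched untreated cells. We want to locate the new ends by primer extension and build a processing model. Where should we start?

Start by establishing that there are new ends. Your extraction can itself shift both bands in Tat-PNA-treated cells, columns notwithstanding. Tat alone misses this behavior, so each intact conjugate needs its own extraction check.

Add scrambled Tat-PNA to your existing conditions. Quench with RNAprotect Bacteria for 10 minutes and collect two pellets per culture at 21,000 × g (20 minutes, 4°C). Lyse one as before. Suspend its partner in TE at pH 8.0 with 0.5 mg/mL lysozyme, and vortex three times during 5 minutes at room temperature. Follow with 3.5 volumes of RLT, then absolute ethanol at 1.5 times the resulting volume. Purify both on miRNeasy columns and resolve 100 ng of each on 6% polyacrylamide with 7 M urea, detecting with SYBR Gold.

If the scrambled conjugate also shifts the bands and lysozyme abolishes the difference, that shift gives you nothing to map. If a change survives gentle lysis and requires the targeting PNA, pursue primer extension on the lysozyme RNA. A smear under 100 nucleotides would not alone establish cleavage.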